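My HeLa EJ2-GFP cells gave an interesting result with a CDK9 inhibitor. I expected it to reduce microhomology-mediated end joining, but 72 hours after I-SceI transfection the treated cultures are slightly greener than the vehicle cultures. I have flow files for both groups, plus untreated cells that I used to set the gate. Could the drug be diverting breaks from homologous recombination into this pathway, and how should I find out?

Hold off on diversion until you have seen drug-treated cells that never received I-SceI. A drug can raise an integrated reporter's fluorescence unaided, enough to make inhibited repair look normal or even increased. Your gating sample saw no drug, so it cannot tell you. The precedent is slim, and your inhibitor may well be clean.

Repeat the experiment with drug and vehicle, each plus and minus nuclease, using the same concentration for 72 hours. Should the minus-nuclease pair agree, keep your comparison and explore pathway competition. Should the drug add appreciable signal relative to what I-SceI produces, label the result confounded. Subtraction will not reliably rescue it, because additivity is uncertain.

Then measure repair with non-replicating reporter plasmids linearized beforehand. Add drug about two hours before transfection, read at 24 hours, and check that the cell cycle is steady. Include intact plasmids under both treatments. Define F as the reporter's positive count times mean intensity over the same product for a cotransfected marker, and compare 100 × F(cut)/F(intact). A lower value would argue for inhibition, though this brief plasmid assay cannot prove what happens in chromosomes.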